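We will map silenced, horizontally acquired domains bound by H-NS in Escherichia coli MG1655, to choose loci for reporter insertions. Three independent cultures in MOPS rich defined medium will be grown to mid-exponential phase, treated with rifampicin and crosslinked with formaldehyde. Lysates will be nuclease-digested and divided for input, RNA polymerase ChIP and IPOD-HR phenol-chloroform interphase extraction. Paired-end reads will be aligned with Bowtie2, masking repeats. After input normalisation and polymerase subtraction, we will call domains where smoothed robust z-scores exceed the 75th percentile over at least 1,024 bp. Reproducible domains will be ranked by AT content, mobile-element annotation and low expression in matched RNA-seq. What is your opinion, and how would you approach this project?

The signal in this experiment comes from DNA carried to the phenol-chloroform interphase by crosslinked protein, so the first question is whether H-NS-bound DNA gets there. H-NS forms extended filaments that should protect DNA from digestion and give fragments enough protein to partition well. Nuclease preferences and library amplification could distort recovery of AT-rich sequence, but the input comes from the same digest and should absorb much of that bias.

RNA polymerase also carries DNA to the interphase and could make active operons resemble silent, coated domains. Rifampicin lets elongating polymerase run off, while the ChIP subtraction addresses what remains at promoters. The drug could permit some H-NS redistribution, but requiring low expression in matched RNA-seq, taken to mean the same growth conditions before treatment, should demote normally active regions.

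Repeat masking will discard some insertion sequences and parts of prophages. That leaves gaps in the map, but costs little here because reporter insertions need unique flanks. Similarly, the percentile and length thresholds will omit short or weakly occupied sites while retaining the broad domains most useful for this purpose.

The remaining question is which protein holds each fragment. Interphase extraction does not identify it, so some domains could reflect StpA, Hfq or other nucleoid proteins. However, long, AT-rich, poorly expressed, horizontally acquired regions in exponentially growing MG1655 are very likely to be bound by H-NS, and the ranking selects for exactly those properties. H-NS ChIP or a deletion strain would be needed to establish binding or dependence at a particular locus, but neither is necessary for choosing candidates.

The project should go ahead as planned, with the output understood as silent, protein-occupied domains that are probably bound by H-NS. Confidence is fairly high, and the risk of misassignment is small among the top-ranked loci.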